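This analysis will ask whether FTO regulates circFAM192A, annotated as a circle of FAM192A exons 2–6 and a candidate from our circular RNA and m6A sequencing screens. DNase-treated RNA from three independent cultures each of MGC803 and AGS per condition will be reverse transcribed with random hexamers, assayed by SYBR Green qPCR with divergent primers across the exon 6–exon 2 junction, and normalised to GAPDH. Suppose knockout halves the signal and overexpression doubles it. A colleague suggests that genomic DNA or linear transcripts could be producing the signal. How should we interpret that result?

Divergent primers point away from each other on both the ordinary FAM192A gene and its linear mRNA. They give exponential amplification of the intended product only when exon 6 lies upstream of exon 2. Genomic DNA would therefore need a rearrangement such as a tandem duplication, which would normally leave intronic sequence between the exons and prevent the short product from forming. It would also have to survive DNase and vary with FTO in opposite directions in both lines. That is very unlikely.

Linear RNA deserves a little more thought, since mispriming, template switching during reverse transcription or trans-splicing can give a signal that follows host gene expression. However, mispriming generally gives a product of the wrong size or melting temperature, template switching favours short repeats and has no particular preference for exact splice sites, and trans-splicing is usually rare. To explain a halving while the circle stayed constant, these sources would have to supply at least half the control signal. That is improbable for an annotated junction also recovered in a circular RNA screen.

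A separate question is whether FTO affects the circle selectively. A twofold change in FAM192A transcription could move circular and linear products together. This would still be a real change in the circle, but with a different mechanism.

The result is best read as FTO positively regulating circFAM192A abundance in both lines, with normalised Cq about one cycle later after knockout and one cycle earlier after overexpression. The colleague's explanation is unlikely, and a no-RT control, Sanger sequencing of the product and RNase R resistance relative to linear FAM192A would provide the usual confirmation. Measuring the linear mRNA outside exons 2–6 would show whether the effect is selective. The result alone would not establish that FTO acts by demethylating the circle.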